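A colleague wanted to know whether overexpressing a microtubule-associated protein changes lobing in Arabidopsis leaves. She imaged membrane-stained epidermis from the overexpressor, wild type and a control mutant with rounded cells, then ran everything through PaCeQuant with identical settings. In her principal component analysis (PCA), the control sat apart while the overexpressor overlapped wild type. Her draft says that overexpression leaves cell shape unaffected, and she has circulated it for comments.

The conclusion is premature, because the analysis includes only cells that were segmented successfully. Large, deeply lobed cells can fail more often. If the overexpressor makes more of them, the software may have discarded the phenotype, even with identical settings. The rounded control shows only that reduced lobing is detectable. Testing each feature directly would avoid PCA's own tendency to hide modest shifts, but would reuse the same filtered cells.

The essential revision is an independent sample from the existing images. She should first lay the detected outlines over those images and tally missed or split cells by genotype, noting whether they are the elaborate ones. Then, with genotypes concealed, she should rule a diagonal across every field and trace in ImageJ all complete, focused cells that it touches. A reasonable target is 60 to 100 cells from 7 to 20 plants per genotype, in each of two or three replicates.

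Each tracing gives area, circularity (4π × area / perimeter²) and solidity (area / convex hull area), with lower ratios generally meaning stronger lobing. Within each genotype, she should see whether the automated distributions lack the large, low-circularity tail. Since a line also intercepts big cells preferentially, she needs to compare traced cells that PaCeQuant found with those it missed. Mismatches on shared cells would point to how borders were drawn.

She should then calculate the overexpressor's difference from wild type both ways, with plants as replicates. Shape-dependent detection or conflicting estimates would mean reporting the traced measurements. Her PCA and lobe measurements can stay, described as covering detected cells. "Unaffected" requires a confidence interval from the tracings that rules out a meaningful change.

The overlap is not itself evidence of extra lobing. Support for this segmentation bias is narrow and partly visual, so her own images must settle whether it applies.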